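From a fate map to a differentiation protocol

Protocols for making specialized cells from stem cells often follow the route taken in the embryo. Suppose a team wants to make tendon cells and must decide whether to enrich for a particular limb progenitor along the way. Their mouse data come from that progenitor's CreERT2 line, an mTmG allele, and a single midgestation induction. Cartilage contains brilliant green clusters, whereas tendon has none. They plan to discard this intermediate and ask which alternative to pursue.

The decision is premature, because it treats unlabeled tendon as proof of separate ancestry. A short CreERT2 pulse may switch one Rosa26 reporter over ten times as often as another, regardless of their brightness. An inefficient allele can thus display cartilage beautifully while missing a tendon branch, leading the team to discard a useful intermediate.

They should first cross driver heterozygotes with R26R-EYFP/mTmG mice and repeat the induction. Within each of several litters, they should compare the percentage of live limb cells that have switched each reporter, using flow cytometry. Too little is known to predict the better allele for a new driver. Thick sections stained with anti-GFP and a tendon marker then give the tendon share, calculated as labeled tendon cells divided by all labeled cells.

If tendon labeling emerges, they should verify it with another marker, tamoxifen-free controls, and driver expression at induction. A confirmed contribution keeps the intermediate in consideration, although other sources may exist. If tendon remains blank with efficient progenitor labeling, they have much better grounds for trying another route.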